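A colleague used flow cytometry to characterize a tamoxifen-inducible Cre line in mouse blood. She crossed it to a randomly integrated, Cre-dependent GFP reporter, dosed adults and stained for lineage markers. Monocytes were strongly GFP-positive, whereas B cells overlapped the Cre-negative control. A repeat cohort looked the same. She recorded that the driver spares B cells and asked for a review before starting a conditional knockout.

The data support recombination in monocytes, but the claim about B cells needs another control. A cell enters the GFP gate only if it both recombines and expresses enough reporter. A transgene that is weak in B cells would make a broader driver look selective in every cohort. Her Cre-negative sample defines background without showing that a recombined B cell would rise above it.

She should cross the same reporter to an established B cell driver, such as CD19-Cre, and use the same staining and cytometer settings. If those B cells remain dark, her original negative is uninformative. She should also repeat her induction with a reporter at another locus that is validated in B cells, keeping driver, dose and sampling time fixed. For each reporter, she should divide labeled B cells by all B cells.

Labeling with the second reporter alone would point to a detection failure and warn that her knockout could affect B cells. Absence with two validated reporters would support selectivity. Until then, the record should say that GFP was detected in monocytes and that B cell recombination is unresolved.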